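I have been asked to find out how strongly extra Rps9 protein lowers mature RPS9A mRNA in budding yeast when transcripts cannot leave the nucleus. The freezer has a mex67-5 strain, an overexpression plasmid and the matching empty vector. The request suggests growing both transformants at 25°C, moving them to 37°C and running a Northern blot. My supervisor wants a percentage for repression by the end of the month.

My first worry is the denominator. The nuclear exosome can degrade retained RNA, so the empty-vector cells may lose their mature transcript too, leaving Rps9 little to lower. I will therefore put both plasmids into mex67-5 rrp6Δ, with both single mutants and wild type alongside.

Timing comes next. I will grow an empty-vector pilot selectively to early log phase at 25°C, take a baseline, shift half to 37°C and sample at 15, 30, 60 and 120 minutes. I want the earliest point when old cytoplasmic mRNA has largely cleared and enough spliced RNA remains to show a severalfold drop. An hour is only a guess, and prolonged heat can deplete the transcript even without Rrp6.

I will normalise spliced and unspliced bands separately to SCR1. Repression is 1 − S(Rps9)/S(empty vector), where S is spliced signal at matched strain, temperature and time, and I will compare it with baseline repression.

Other labs' results are mixed, so I must check that the deletion raises my export-blocked control and that Rps9 lowers it again. In situ hybridisation should confirm retention.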